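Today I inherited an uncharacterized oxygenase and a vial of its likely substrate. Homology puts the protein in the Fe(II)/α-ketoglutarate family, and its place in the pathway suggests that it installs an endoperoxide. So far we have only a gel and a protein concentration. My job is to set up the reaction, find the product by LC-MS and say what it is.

My habit would be to add ferrous sulfate, but free Fe(II) can rearrange a peroxide into something of identical mass, and I would happily identify the wrong compound. So my first reaction gets no added iron. I will check that the purification avoided chelators and let the retained metal do the work. A second tube gets 100 µM FeSO₄ purely for comparison. Evidence for this trap is slim, so retention times will decide. If iron swaps one peak for another at the same mass, I will pursue the one made without it.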